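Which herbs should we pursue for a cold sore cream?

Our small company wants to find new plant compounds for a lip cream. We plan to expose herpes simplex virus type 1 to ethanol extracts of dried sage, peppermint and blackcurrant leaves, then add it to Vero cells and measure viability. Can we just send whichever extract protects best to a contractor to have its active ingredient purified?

A quick ranking could credit a herb with special chemistry that is really a commonplace pigment. Traces of chlorophyll-derived pheophorbide A can fully explain leaf extracts' protection in SARS-CoV-2 pretreatment assays. Reports vary between labs, and this approach isn't established for herpes, so test the purified pigment against your virus, with lighting identical to the extracts'. If it's active, get each extract's content by HPLC and read expected protection from the pigment's curve at dose × mass fraction, staying below saturation. Send the contractor a strongly protective extract that reproducibly surpasses that expectation.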